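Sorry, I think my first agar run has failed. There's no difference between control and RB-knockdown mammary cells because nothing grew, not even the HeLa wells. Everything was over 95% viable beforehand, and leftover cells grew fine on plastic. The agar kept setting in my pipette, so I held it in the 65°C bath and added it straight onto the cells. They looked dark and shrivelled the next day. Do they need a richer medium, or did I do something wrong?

The hot agar almost certainly killed them. At 65°C cells die very quickly, which fits their appearance the next day and the failure of even HeLa. Your leftovers grew well, so you don't need richer medium, and this run tells you nothing about RB yet.

For the repeat in six-well plates:

1. Melt sterile 1.2% and 0.7% agar stocks, then hold them at 42°C for at least 30 minutes, checking the bath with a thermometer. Warm your 2× complete medium to 37°C.
2. Mix the 1.2% stock equally with 2× medium, add 1.5 ml per well, and let this 0.6% base set for 30 minutes.
3. Prepare single cells in a small volume of normal medium, allowing 5,000 to 10,000 per well in triplicate.
4. Mix the 0.7% stock equally with 2× medium. Once it is at 37 to 40°C, add the cells and immediately plate 1.5 ml per well.
5. Let it set for 20 to 30 minutes at room temperature, add 0.5 ml of medium, and incubate. Feed twice weekly for three weeks.

To stop the agar setting in your pipette, use prewarmed 5 ml pipettes, handle one condition at a time, and keep the tube in a beaker of 40°C water in the hood. A practice plate without cells helps. If it still sets too fast, switch to low-melting-point agarose, which stays liquid at 37°C.

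The next morning, cells should be round and bright, and HeLa should form small colonies within about a week. If they look shrivelled again, measure the temperature of a spare tube of mix and check that the medium ends up at 1×. You can test this overnight with HeLa alone before committing your mammary cells.

If HeLa grows and both mammary lines stay empty, that may well be a real result, since RB loss alone often isn't enough for anchorage-independent growth.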